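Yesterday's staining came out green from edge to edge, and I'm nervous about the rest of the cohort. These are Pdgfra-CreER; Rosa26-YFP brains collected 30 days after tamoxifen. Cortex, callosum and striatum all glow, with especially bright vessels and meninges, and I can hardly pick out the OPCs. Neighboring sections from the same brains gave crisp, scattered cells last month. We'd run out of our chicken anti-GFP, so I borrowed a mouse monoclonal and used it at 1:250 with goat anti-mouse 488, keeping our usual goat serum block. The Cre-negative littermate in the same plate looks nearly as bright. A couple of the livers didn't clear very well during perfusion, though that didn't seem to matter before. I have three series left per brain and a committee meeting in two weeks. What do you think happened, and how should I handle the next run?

Your anti-mouse secondary is almost certainly detecting the mice's own IgG. That explains the bright vessels and meninges and the glowing Cre-negative control. Incomplete perfusion leaves more IgG behind, which didn't matter with an anti-chicken secondary. Last month's staining shows that the reporter works, so your remaining series should be fine.

Order the chicken anti-GFP today and return to your old protocol. If it won't arrive in time, borrow a rabbit anti-GFP, typically used at 1:500 to 1:1000 overnight at 4°C, with a highly cross-adsorbed anti-rabbit secondary. Check your co-stains too, because mouse CC1 would bring the same background into another channel. Rabbit ASPA is a good substitute alongside chicken anti-GFP.

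Before committing a series, run a two-day pilot on a few sections, including a poorly perfused brain and the Cre-negative. Add one well with only the anti-mouse secondary and one with no antibodies. If the secondary alone reproduces the glow, you have your answer. If both wells are dark, the borrowed primary was nonspecific or too concentrated, and replacing it still solves the problem. A glow without antibodies would mean autofluorescence, which is less likely given your earlier result.

If the mouse monoclonal is your only option, block with unconjugated anti-mouse IgG Fab fragments at about 50 to 100 µg/ml for two hours, or use a mouse-on-mouse kit, since goat serum won't mask endogenous IgG. Wash well, titrate the primary and use a secondary specific to its IgG subclass.

Once the pilot is clean, stain one series and keep the rest in reserve, which leaves about a week for imaging and counting. Hold on to yesterday's sections as well. Restaining them with chicken anti-GFP and a far-red secondary may rescue them, because the unwanted signal is in the green channel.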